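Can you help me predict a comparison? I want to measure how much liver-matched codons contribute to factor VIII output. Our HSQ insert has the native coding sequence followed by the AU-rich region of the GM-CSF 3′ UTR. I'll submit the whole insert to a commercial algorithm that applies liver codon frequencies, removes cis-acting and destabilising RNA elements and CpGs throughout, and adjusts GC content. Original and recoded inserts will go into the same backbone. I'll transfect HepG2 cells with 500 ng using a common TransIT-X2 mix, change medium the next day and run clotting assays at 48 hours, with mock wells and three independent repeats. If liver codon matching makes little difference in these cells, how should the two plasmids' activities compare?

Imagine that the recoded plasmid wins in all three repeats, the mocks are clean, and you credit liver codons. The step those controls cannot see is submitting the whole insert. The GM-CSF AU-rich region is a potent mRNA decay element, exactly what the algorithm is told to remove. Your original would keep it, while the recoded version would very probably lose it.

That difference is large enough to dominate. This element commonly shortens transcript half-life severalfold, reducing the factor VIII that accumulates between the medium change and harvest. Removing CpGs and inhibitory motifs within the coding sequence, and changing GC content, could add a further gain, although its size is less predictable. A shared backbone and transfection mix correct neither effect.

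Even if liver codon matching does little, expect the recoded plasmid to give clearly higher activity, roughly severalfold, mainly because its mRNA is more stable. Submit only the coding sequence, give both constructs an identical 3′ UTR, and check the returned sequence before synthesis. To isolate liver matching, also include a version with the same clean-up and similar GC and CpG content but non-liver codon frequencies. That is the pair that should give similar activities.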